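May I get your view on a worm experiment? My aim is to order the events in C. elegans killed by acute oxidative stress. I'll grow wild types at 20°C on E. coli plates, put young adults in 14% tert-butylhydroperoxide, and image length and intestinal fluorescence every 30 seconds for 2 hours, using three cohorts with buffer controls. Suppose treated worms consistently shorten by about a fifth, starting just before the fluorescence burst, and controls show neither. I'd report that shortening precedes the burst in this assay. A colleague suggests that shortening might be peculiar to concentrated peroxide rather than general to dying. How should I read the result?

Your colleague's point turns on how far you take the claim. Concentrated peroxide could well provoke contraction directly, by injuring muscle and letting calcium in, and buffer controls can't distinguish that from a general feature of dying. But you are ordering events during killing by this oxidant. Even if shortening were entirely peculiar to peroxide, it would still precede the burst in your assay.

The concern that bears more directly on order is timing. Events less than 30 seconds apart may fall in the same frame, and fluorescence must rise above background before you detect it. However, you measure both signals in each animal, and a consistent lead of at least a frame supports the order of their observable onsets. Compression of the gut could brighten it slightly, but shortening by a fifth is unlikely to mimic a distinct, later burst.

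I would report it as you propose: in young adults killed with 14% tert-butylhydroperoxide, shortening of about 20% begins just before the intestinal fluorescence burst. Give the per-worm lag and your onset criteria. Another means of killing, such as heat, is needed only if you want to extend the claim to dying in general.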